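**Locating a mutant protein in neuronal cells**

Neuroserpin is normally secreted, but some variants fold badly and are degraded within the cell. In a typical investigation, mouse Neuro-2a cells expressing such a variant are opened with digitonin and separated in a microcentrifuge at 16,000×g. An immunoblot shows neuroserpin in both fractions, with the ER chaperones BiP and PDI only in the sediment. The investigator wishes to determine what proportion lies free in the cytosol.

Such extracts form when cytosol and small transport vesicles escape the opened cells and remain suspended together. ER chaperones largely stay behind, so their absence cannot exclude vesicle-borne neuroserpin. The band thus sets an upper limit on free protein extracted.

To resolve the mixture, recentrifuge at 100,000×g for 30 minutes at 4°C and check that ERGIC-53 sediments. Challenge both supernatants with detergent-free trypsin, which destroys free protein but spares enclosed cargo, and include a Triton X-100 control to establish digestibility. On a per-cell basis, the soluble proportion equals the last supernatant divided by itself plus the two pellets.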